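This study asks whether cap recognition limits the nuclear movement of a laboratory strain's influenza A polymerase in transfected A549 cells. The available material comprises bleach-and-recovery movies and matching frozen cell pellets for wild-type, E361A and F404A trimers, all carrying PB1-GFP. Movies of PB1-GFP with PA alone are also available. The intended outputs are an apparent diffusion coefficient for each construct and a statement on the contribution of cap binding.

A hasty analysis would credit any acceleration to lost cap binding and treat unchanged recovery as excluding it. Yet pocket mutants can lose other contacts. F363A assembles normally, sheds most RNA polymerase II (Pol II) association and diffuses roughly four times faster. F404A ordinarily retains both association and normal mobility, but its cap defect is inconsistent between laboratories.

Each mutant must therefore meet two criteria before interpretation. First, it must lack direct cap binding and cap-dependent transcription in our hands. E361A may fail, because it tends to retain about a third of reporter activity. Second, replicate PB1 pulldowns must show normal subunit content and wild-type amounts of endogenous serine-5-phosphorylated Pol II per complex. This is untested for E361A.

We will divide (spot − background)/(reference − background) by its prebleach mean and calculate 0.22w²/t½ from the uniform circular spot's radius and half-recovery time. Dimer-like cells will be flagged as possibly lacking PB2. Normal mobility in a qualifying mutant will argue against a major role for cap binding. If neither qualifies, the question remains open.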